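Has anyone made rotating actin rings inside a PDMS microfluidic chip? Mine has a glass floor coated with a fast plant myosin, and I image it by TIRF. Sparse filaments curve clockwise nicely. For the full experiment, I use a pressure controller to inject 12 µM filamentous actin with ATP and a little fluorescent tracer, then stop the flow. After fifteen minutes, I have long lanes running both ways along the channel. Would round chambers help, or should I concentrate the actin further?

Try less actin before redesigning the chip. Injection aligns filaments along the channel, and rings develop when they bend away from those lanes. Heavy loading appears to make the lanes harder to leave, even well short of a saturated surface. A longer movie might catch a stray ring, but it won't fully recover the yield.

Start with sparse filaments and add motor until their paths stop getting tighter. Divide 115 by the curvature in degrees/µm to get a rough minimum ring diameter in µm. Real rings can be two or three times that wide, so check that your channel has room.

Next comes the change that matters most: get the surface to about 15 filaments/µm². Collective gliding typically starts somewhere between 5 and 20. Inject roughly 2.4 µM unlabelled filamentous actin plus tracer with no ATP, let it attach, and flush away whatever is unbound. Your present routine leaves that surplus in the channel. Gentle flow might help too, though that is untested.

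Measure the coverage, because the same concentration can deposit differently in a chip. Divide the visible count by the area and by the fraction of filaments labelled. With one in 500 labelled, you want about 75 visible in 2,500 µm².

Then introduce ATP and immediately record for 15–20 minutes with the laser low. Count rings only after ten minutes, as some fall apart in the first five. They should stay put and rotate clockwise, although around one filament in ten may travel the other way. If you still get lanes, reduce the actin and check the flush. If filaments just loop separately, increase it.

Leave out methylcellulose for now, since 0.5% and above can destabilise rings. These settings come largely from a single myosin, and the lowest workable density isn't known, so run a short dilution series in parallel channels. Repeat it whenever you change motor, filament length or additives.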